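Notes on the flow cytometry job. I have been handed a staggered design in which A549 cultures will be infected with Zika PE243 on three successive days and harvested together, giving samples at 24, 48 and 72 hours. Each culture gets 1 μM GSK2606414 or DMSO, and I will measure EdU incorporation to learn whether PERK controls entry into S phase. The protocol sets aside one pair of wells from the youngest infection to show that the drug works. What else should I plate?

I need lysate wells for all three ages of infection. In these cells, the drug blocks PERK phosphorylation from 24 to 72 hours, but it also partially lowers IRE1α phosphorylation at 48 and 72 hours. My youngest cultures are the ones in which IRE1α is spared, so they cannot vouch for the others, even with a shared harvest day. A PERK blot on every plate would miss the problem too.

My steps will be these:

1. For each time point, I will plate infected and mock-infected wells, each with 1 μM drug or DMSO, and confirm viability at harvest.
2. When I collect the cytometry samples, I will lyse the matching wells in 4% SDS, 125 mM Tris pH 6.8, with protease and phosphatase inhibitors.
3. I will blot PERK, phospho-IRE1α and total IRE1α, reading PERK phosphorylation by its band shift.
4. Using low exposures, I will divide phospho-IRE1α by total IRE1α, then divide that ratio by the ratio in the time-matched DMSO mock.
5. I will compare drug with vehicle at each time across three independent repeats.

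Staining for ATF4 and spliced XBP1 on the cytometer would be more convenient, but it would mislead me. Even without drug, ATF4 is undetectable in these infected cells by 48 hours and XBP1 splicing declines after 24, while both sensors stay phosphorylated. Dim late staining would not demonstrate inhibition.

I will not count on a lower dose either. Titration has not separated the two effects, although that rests on one dose series.

The blots cannot remove the second effect, but they will tell me where it applies. I expect PERK to be blocked and IRE1α spared at 24 hours, and on that result I will attribute an EdU difference there to PERK. At 48 and 72 hours, where I expect both to fall, I will report the S-phase response to a treatment that lowers both PERK and IRE1α phosphorylation.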